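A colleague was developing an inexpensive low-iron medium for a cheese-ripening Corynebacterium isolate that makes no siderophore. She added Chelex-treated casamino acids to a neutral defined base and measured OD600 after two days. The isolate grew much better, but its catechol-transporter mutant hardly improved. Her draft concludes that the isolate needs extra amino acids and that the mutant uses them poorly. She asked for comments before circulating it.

The usual approach credits any growth from casamino acids to amino acid nutrition, which overlooks the catechol-like iron carriers they can contain. Such carriers would help the parent and leave its transporter mutant behind. Chelex does not settle the matter, because it strips metals and may leave organic ligands free to bind trace iron. This effect is known from staphylococci and remains only a possibility in Corynebacterium.

She should inoculate washed cells of both strains into the base alone, the base with casamino acids, and the base with purified amino acids, each with and without 20 µM FeCl₃. If only the hydrolysate favors the parent, and iron lets the mutant catch up, iron delivery is the likely explanation. Complementing the transporter should then restore growth without added iron. If the mutant lags despite iron, she should seek another defect.

For later iron assays, she should use the base alone, adding a validated minimum of purified amino acids only if iron-replete yield requires it. The nutritional conclusion should wait.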